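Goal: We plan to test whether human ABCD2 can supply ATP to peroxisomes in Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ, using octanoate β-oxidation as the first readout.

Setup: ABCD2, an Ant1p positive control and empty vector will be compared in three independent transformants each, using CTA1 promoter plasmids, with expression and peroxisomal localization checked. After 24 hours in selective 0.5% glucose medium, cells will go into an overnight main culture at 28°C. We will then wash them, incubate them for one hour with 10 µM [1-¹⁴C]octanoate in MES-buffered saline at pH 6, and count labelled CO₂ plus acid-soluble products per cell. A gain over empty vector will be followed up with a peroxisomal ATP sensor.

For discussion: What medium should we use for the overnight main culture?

Our CTA1 promoter and our β-oxidation readout both point toward oleate, since it induces the promoter, the enzymes and peroxisome proliferation together. But our host lacks Pxa1p and Pxa2p as well as Ant1p, so it can make little use of oleate. Adding yeast extract or another carbon source would feed the cells, though they would still spend the night accumulating a fatty acid they can barely degrade.

The larger risk is that this burden would differ between strains. ABCD2 transports fatty acyl-CoAs, and we should expect it to restore some oleoyl-CoA import. That could change lipid stress, peroxisomal CoA supply or membrane integrity before the assay begins, raising octanoate oxidation without any ATP transport. It could also hide a real gain if imported fatty acids tie up CoA or consume ATP during reactivation. Washing would not undo these changes, and the ATP sensor could inherit the same problem.

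The assay itself does not need oleate. Octanoate enters peroxisomes independently of the Pxa proteins and is activated inside by Faa2p, which is why it reports on ATP. We need only enough construct and enough pathway activity to measure. Glucose would repress both, but a nonfermentable carbon source relieves that repression, and these deletions should leave respiration intact. Activity will be lower than with full induction, although a radiolabel assay is likely sensitive enough. Our planned expression and localization checks will show whether ABCD2 is adequately made, and keeping selection will limit plasmid loss.

We should therefore use selective yeast nitrogen base medium with 2% ethanol and the required supplements, buffered to pH 6, with no oleate, Tween or glucose. We can be fairly confident that this gives the cleaner comparison, and less sure of the signal size, so we should first run Ant1p against empty vector in this medium to confirm that they separate clearly.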